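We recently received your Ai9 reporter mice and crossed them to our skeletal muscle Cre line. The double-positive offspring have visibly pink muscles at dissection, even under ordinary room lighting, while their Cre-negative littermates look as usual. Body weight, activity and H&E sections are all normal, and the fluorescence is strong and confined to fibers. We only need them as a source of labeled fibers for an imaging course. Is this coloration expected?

Yes, pink muscle is expected when Ai9 is crossed to an efficient skeletal muscle Cre line. Once Cre removes the stop cassette, the CAG promoter drives strong tdTomato expression, and fibers accumulate enough protein to color the tissue in room light. With normal weight, activity and histology, and signal confined to fibers, your mice are well suited to the course.

For fixed preparations, pin the muscle at resting length in 4% paraformaldehyde, allowing about an hour for a small one such as the extensor digitorum longus. Wash in PBS, tease out small bundles and mount in an aqueous antifade medium. For sections, fix for two to four hours at 4°C, sink in 30% sucrose, freeze and cut at 10 to 20 µm. Fix before freezing, because soluble tdTomato leaks out of unfixed sections, and avoid methanol and paraffin processing, which can destroy much of the native fluorescence.

If you'd prefer live single fibers, the flexor digitorum brevis gives plenty of short, manageable ones. Digest it in about 0.2% collagenase I at 37°C for 60 to 90 minutes, triturate gently with a wide-bore pipette and plate on laminin-coated glass.

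Excitation and emission peak near 554 and 581 nm, so a 561 nm laser or standard TRITC filter set works well, with no antibody needed. Have students start at very low power or short exposure, since these samples saturate detectors easily. DAPI and a far-red label make the cleanest partners, as such bright tdTomato can show up in neighboring channels. Far-red phalloidin shows the striations nicely, while labeled alpha-bungarotoxin picks out neuromuscular junctions.

It's worth preparing a Cre-negative muscle alongside to demonstrate autofluorescence. Sealed, fixed slides generally keep for weeks in the dark at 4°C, so you can make a backup set well before the class.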